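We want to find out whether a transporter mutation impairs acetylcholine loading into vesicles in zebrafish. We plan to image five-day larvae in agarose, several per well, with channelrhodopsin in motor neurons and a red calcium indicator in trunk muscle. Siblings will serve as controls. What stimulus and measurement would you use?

You will be reading supply through a response that may need little of it. Undemanding tests make weak and strong look alike: in cold detergent, both loosely and tightly bound raft proteins resist extraction, and only moderate warming separates them.

A brief flash could be your cold extraction, making poorly filled vesicles seem adequate. Worm loading mutants can have normal calcium peaks, probably because their muscles are more excitable, but they fatigue sooner. I would suspect this in fish without assuming it.

Take a baseline, stimulate for about two minutes, subtract the light offset and express each trace as a fraction of its peak. First check that a known loading defect declines earlier, and use it to choose the timing for fish. Then score your mutant's decline over that window.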